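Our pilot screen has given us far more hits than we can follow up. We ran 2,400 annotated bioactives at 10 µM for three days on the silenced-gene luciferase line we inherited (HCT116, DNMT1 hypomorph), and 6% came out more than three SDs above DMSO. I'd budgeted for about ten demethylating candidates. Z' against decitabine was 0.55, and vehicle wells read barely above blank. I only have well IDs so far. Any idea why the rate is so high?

My best bet is that your cutoff is too permissive. With vehicle barely above blank, the DMSO SD is tiny, so a trivial increase clears three SDs. Your Z' shows that decitabine separates well from vehicle, but says little about weak hits. Normally distributed noise would give about three hits rather than your 144, so something is adding small signals or skewing the tail.

Much of that is probably real activity unrelated to demethylation. The HCT116 hypomorph keeps most of its methylation but is sensitised to reactivation, possibly because its scarce, truncated DNMT1 recruits histone-modifying repressors poorly. Class I HDAC, EZH2 and EED inhibitors alone can lift a reporter in this line tenfold or more without demethylating it, so expect some among your stronger hits, though they are unlikely to explain all 144. At 10 µM, DNA-damaging agents and kinase inhibitors can lift a silent reporter too. Luciferase inhibitors can also raise the signal by stabilising the enzyme. The other likely contributor is position, particularly light leaking from decitabine wells or strong hits, followed by edge effects and dispensing carryover.

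Well IDs are enough to start separating these. Plot raw counts as plate heat maps. Hits beside bright wells suggest crosstalk, which calls for solid white plates and a gap around the controls. Rows, edges or whole plates suggest handling. Scattered hits favour compound activity, but get the library map before dismissing clusters, since suppliers often group compounds by target.

Next, rescore each plate as a percentage of its decitabine response, because fold over a near-blank vehicle is unstable. Set aside annotated HDAC, EZH2 and EED inhibitors, keeping one of each as a control. Take the top 30 or 40 remaining hits that aren't positional, keeping only a couple per annotated mechanism, and retest in triplicate at 1, 3 and 10 µM with a viability readout and a constitutive luciferase counterscreen. Any azacitidine or decitabine in the library should rank near the top. If the ranking shows no clear leaders, all 144 fit on one 384-well plate in duplicate.

Take the best ten into qPCR for endogenous silenced genes, then bisulfite analysis of the reporter promoter. Histone-directed compounds can pass both the counterscreen and qPCR in this line, so wait for the bisulfite result before calling anything demethylating. Include untreated cells to confirm that the inherited line is still methylated, and expect only a few true demethylators.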